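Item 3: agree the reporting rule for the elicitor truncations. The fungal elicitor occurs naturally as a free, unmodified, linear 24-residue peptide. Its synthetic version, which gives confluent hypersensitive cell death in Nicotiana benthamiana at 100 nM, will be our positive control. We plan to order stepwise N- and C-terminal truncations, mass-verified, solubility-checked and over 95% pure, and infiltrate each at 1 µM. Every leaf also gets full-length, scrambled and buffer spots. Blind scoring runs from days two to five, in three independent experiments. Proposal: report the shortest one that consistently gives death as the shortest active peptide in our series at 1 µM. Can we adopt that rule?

The test dose is ten times a concentration at which the full peptide already gives confluent death. A truncation could therefore lose roughly 90 percent of its potency, perhaps more, and still score positive. That would trouble me if the claim were that it retains full activity or defines the complete recognition motif. The proposed claim is only that it is the shortest active member of this series at 1 µM, and a single dose can establish that.

Could something other than the intended peptide cause the death? At over 95 percent purity, impurities total roughly 50 nM at most, which is near the known active dose. But for that to mislead, a substantial share would have to be a much more active species. Synthesis by-products are mostly deletions and chemically altered versions of the ordered sequence, and making a truncation does not restore the residues that were left out. Residual counterion would be in the micromolar range, far too little to collapse leaf tissue. Nonspecific peptide toxicity is also unlikely at 1 µM, and the scrambled and buffer spots would reveal general toxicity or infiltration damage.

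In the other direction, a short peptide might be degraded in the apoplast before it triggers a response, despite retaining the residues needed for recognition. It would still be inactive under these conditions, so the wording holds. Solubility is being checked, and there is no missing modification or cyclization to worry about, because the natural elicitor is free, linear and unmodified and its synthetic copy already works.

Hypersensitive death usually develops within one to three days, so scoring through day five leaves room for weaker, slower responses. Differences between leaves could be large near the threshold, but each leaf carries its own positive and negative controls, and three independent, blind experiments make it unlikely that one sensitive batch of plants will choose the winner. A dilution series would measure relative potency, which this statement makes no claim about.

The rule can be adopted with its present wording, and the peptides ordered.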